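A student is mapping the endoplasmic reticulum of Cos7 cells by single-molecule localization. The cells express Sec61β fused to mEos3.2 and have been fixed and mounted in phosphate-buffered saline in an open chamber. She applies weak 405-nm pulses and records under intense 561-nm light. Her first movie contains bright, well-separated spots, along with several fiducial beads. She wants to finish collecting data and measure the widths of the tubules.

**1. When does a localization experiment on a fluorescent protein call for glucose oxidase, catalase and bilirubin?**

It does when the label is UnaG under intense 488-nm light. Oxygen speeds the photo-oxidation of its bound bilirubin, making events short and dim. Scavenging slows off-switching about fivefold, while fresh bilirubin sustains blinking. The combination also helps living cells withstand the illumination.

**2. Does that reasoning apply to this sample?**

It does not, because the label is mEos3.2. This protein makes its own chromophore, which violet light converts from green to red. There is no bound bilirubin to preserve or replace, and fixed cells have no movement or viability to protect. Ordinary saline is a standard choice, and her spots are already bright.

**3. How should she proceed?**

She should keep the buffer and gradually raise the 405-nm dose as unconverted molecules run out, keeping spots separated. She should then fit their positions, correct drift using the beads, and merge repeated detections of the same molecule. Finally, she should measure profiles across the tubules and report widths alongside localization precision.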